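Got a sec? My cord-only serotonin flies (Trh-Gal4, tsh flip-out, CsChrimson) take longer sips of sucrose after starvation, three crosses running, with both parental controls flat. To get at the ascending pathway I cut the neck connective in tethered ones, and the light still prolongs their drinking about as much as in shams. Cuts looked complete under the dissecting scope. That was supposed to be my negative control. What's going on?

My bet is that your flies aren't cord-only. The Trh/tsh flip-out can label a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters, which a neck cut leaves in place. By position, the SEL cells look like sugar-responsive ones, so they could prolong drinking, though that is unproven.

Stain about ten brains and cords for the CsChrimson tag and serotonin, ideally from flies that responded, and count cell bodies in both clusters. If they're there, attribute the longer sips to the cord, SEL and PLP cells together. To separate them, activate SEL neurons with a selective driver, or retest with a tighter intersection, such as a split-Gal4. Credit the cord only if the effect persists with the brain cells verifiably unlabelled.

Fibres entering the subesophageal zone without brain cell bodies support the next likeliest cause, which is that you're still activating ascending axons. Their severed terminals still contain CsChrimson and can release transmitter for hours, and red light passes through the head cuticle.

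You can also repeat the cut and light the head and thorax separately, using a small fibre and an opaque shield. Keep the intensity near threshold, because red light scatters, and include intact flies to see whether thoracic light works. If only head illumination works after the cut, the source is in the head, which fits either cause. Thorax-only light in cut flies then becomes the negative control you wanted.

If thorax-only light still works after cutting, suspect spared fibres or stray light first, since a dissecting scope can miss a thin strand. Fix and image the cut flies to check. With verified cuts and good shielding, serotonin released into the haemolymph becomes worth pursuing. Run no-retinal siblings through the same surgery too, and score them blind, to exclude a light or heat response in this preparation.

If you can't confine the light well enough, express GtACR1 or Kir2.1 in the same cells and ask whether sips shorten in intact, starved flies. That tests whether the whole labelled population is needed, and stochastic labelling with CsChrimson can then show whether longer sips track the SEL, PLP or ascending cells. I wouldn't wait for the cut axons to degenerate, as that takes a day or more and the flies will deteriorate meanwhile.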